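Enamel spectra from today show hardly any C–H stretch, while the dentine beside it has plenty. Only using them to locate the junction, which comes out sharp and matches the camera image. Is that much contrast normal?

Yes, that's normal. Mature enamel is about 96% mineral by weight with only around 1% organic material, whereas dentine is about 20% organic, mostly collagen. The C–H stretch near 2940 cm⁻¹ is therefore strong in dentine and often barely above the noise in enamel. With a sharp boundary that matches the camera image, you can carry on as you are.

For a consistent junction position across scans, integrate roughly 2850 to 3020 cm⁻¹ above a local linear baseline and take the point halfway between the enamel and dentine plateaus. If focus or brightness varies, divide by the phosphate area at 960 cm⁻¹, provided you recorded it. Keep C–H as the numerator, because dividing by enamel's near-zero values makes the ratio very noisy. Steps of about 1 µm across the boundary are usually plenty, and the apparent width of the transition will partly reflect your spot size and sampling depth.

If fluorescence swamps C–H on another tooth, the 960 band makes a good alternative marker, since it is stronger and narrower in enamel. With embedded teeth, bear in mind that resin also gives strong C–H, so a filled crack can show up as a bright streak in the enamel.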